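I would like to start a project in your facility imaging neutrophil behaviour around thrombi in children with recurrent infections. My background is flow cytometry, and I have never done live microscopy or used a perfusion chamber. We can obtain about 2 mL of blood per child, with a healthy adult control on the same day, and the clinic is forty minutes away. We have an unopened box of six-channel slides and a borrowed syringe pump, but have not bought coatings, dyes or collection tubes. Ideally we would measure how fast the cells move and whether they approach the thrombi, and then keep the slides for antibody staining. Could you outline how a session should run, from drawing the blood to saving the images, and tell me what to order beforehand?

I'd use whole blood over collagen, which avoids losing cells to isolation, and practise on three or four adults before booking a child. Check your slide dimensions first, because they decide whether 2 mL is enough. At a wall shear rate of 100 s⁻¹, a 3.8 × 0.4 mm channel uses about 600 µL/min, whereas a 1 × 0.1 mm channel uses about 10. You want the smaller size.

Order small hirudin tubes, which preserve the calcium and magnesium needed for adhesion, fibrillar Horm collagen, BSA, HEPES-Tyrode's buffer with both ions, and methanol-free formaldehyde. Add fluorescent anti-CD66b for neutrophils, a non-blocking platelet label, syringes, narrow tubing and matching connectors. Check that your pump can withdraw, and book a microscope with a 37°C enclosure.

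Before the blood arrives, coat channels with 100 µg/mL collagen for an hour, block with 1% BSA for 30 minutes, and rinse. Draw child and control close together, transport both at room temperature, and aim to start within two hours. Get a blood count too, since neutrophil and platelet numbers affect recruitment, and record current infections and medication.

Label the blood for ten minutes while warming it. Prime the tubing and join connections liquid to liquid, because a bubble can strip the thrombi. Pull blood through at about 1,000 s⁻¹ for four minutes to build thrombi, then drop to 100 s⁻¹ for 30 minutes. That takes about 0.7 mL plus tubing volume, so you may manage duplicates. Keep whole blood flowing throughout the recording, because neutrophils seem to follow attractants from thrombi that are still growing. Switching to buffer or stopping the pump can leave healthy cells slow and directionless, mimicking a defect. Image both colours at 20× every 15 seconds with minimal light, alternating whether child or control goes first between sessions.

Once recording is over, finish by rinsing at low flow, fixing with 4% formaldehyde for 15 minutes, and storing in PBS in the dark at 4°C. Save and back up the native files, noting flow direction, since healthy cells should tend to crawl upstream. TrackMate in Fiji will give you speeds and positions for measuring approach to thrombus edges. Treat each child as one replicate.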